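In silver nanoparticles made with sodium borohydride, capped with polyvinylpyrrolidone and precipitated with acetone, sodium borate remains in the dried powder despite repeated washes with water and acetone. Sodium borate loses water on heating but does not burn away. Burning off the polymer by thermogravimetric analysis (TGA) and counting the residue as silver would therefore overstate the silver content. Treat even a stable residue as an upper bound.

The salt can make up roughly a quarter of the crystalline material by weight, though that estimate is imprecise and is no correction factor for other batches. Borate forms from the borohydride. It probably persists because the acetone in each wash precipitates it with the particles.

To check your powder, record or re-read an X-ray diffraction pattern. Workable settings are Cu Kα radiation, 4–90° 2θ, 0.02° steps and 3.35 s counting time. Silver's first peak lies near 38°. Match any peaks at lower angles against the sodium borates tincalconite (Na2B4O7·5H2O) and borax.

If borate appears, first try washing with water alone, by centrifugation, dialysis or ultrafiltration. How completely this works isn't established, so repeat the scan and watch for particle loss or aggregation. Then assay the silver before dosing by mass.

If no borate appears, still assay once when dose matters, because diffraction misses polymer and noncrystalline salt.

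For the assay, digest a weighed portion in nitric acid and measure silver by plasma emission or atomic absorption spectroscopy. Divide your target silver mass by the measured silver fraction to get the powder mass you need.

Whether borate persists with other metals, capping agents or precipitating solvents isn't established, so check those borohydride-reduced powders too. For unpurified dispersions and films dried directly from them, measure boron if the salt would matter. Cellulose acetate membranes cast with the dispersion and gelled in water show no detectable boron or sodium at the surface. That does not settle their interior composition, so analyze a digested piece for boron if bulk purity matters.

The usual methods remain right in several cases. Boron-free syntheses need no borate check. Ordinary precipitation and diffraction suffice to confirm that metallic silver formed. Dosing a uniform, unseparated dispersion from its known silver nitrate input is also unaffected by borate. When you dose by weighing borohydride-reduced powder, use an assayed silver fraction.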